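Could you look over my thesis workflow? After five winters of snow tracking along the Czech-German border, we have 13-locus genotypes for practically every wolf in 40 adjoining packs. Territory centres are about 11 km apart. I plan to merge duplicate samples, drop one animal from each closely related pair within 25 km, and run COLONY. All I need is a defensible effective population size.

Your 25 km radius reaches two territories away in an almost completely genotyped population, so it can remove settled breeders along with pups. You would expect stricter kin removal to lift sibship Ne, but it can instead come out a third to nearly a half below the 10 km value. Use about 11 km, matching your territories. The pattern is thinly documented and unexplained, so also show 5, 15 and 25 km with their sample sizes. Then defend your choice against demographic Ne, for which your 40 packs are a rough proxy.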